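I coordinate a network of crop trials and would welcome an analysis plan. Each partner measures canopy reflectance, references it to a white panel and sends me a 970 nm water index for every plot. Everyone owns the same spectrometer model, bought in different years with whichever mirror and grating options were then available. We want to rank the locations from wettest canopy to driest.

Bring the spectrometers together before ranking anything. Their optics can introduce offsets that survive panel referencing and reorder your locations, and too little is known to predict them.

Choose one reference unit, and have every other unit measure alongside it, simultaneously, over shared canopies spanning your range. Adjust each partner's data by adding its mean reference-minus-partner difference, switching to Deming regression if that difference varies with wetness. Confirm agreement on new plots and carry the uncertainty forward. Without this overlap, restrict comparisons to a single instrument and session.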